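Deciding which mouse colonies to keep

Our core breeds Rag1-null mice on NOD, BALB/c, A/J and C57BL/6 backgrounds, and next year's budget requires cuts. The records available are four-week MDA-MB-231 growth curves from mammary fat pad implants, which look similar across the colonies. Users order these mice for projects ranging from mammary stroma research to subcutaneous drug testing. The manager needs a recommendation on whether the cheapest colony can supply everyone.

1. Compare the strains in both flank and fat pad before closing any colony. Similar mammary growth can conceal flank differences, so our records cannot justify a host for subcutaneous work.
2. Randomize age-matched females within each strain between sites, giving 2.5 million cells in 100 µL of phosphate-buffered saline. Matching prevents sex or dose from mimicking a site effect. Omit Matrigel if engraftment allows, since it might mask stromal differences.
3. Follow volume, length × width²/2, for four weeks. Compare near day 21, because tumors ulcerate and become necrotic above roughly 500 mm³.
4. Fit log volume to strain, site, time and their interactions, with a random mouse effect. Test strain by site and report each site's strain ratios with confidence intervals, because pooling can obscure differences.
5. Choose hosts separately for each use. NOD is the best starting candidate for flank growth, but pilot users' own lines, since the masking evidence comes from one line.
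6. Retain fat pad testing for stromal projects, because a host gene's effect may show only there.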